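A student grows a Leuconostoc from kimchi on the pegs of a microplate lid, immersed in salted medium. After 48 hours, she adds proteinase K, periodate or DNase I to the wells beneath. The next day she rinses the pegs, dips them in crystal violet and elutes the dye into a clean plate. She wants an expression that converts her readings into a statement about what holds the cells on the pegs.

A quick calculation of percent removal would treat every change in color as a change in biomass, and would label darker pegs as growth or error. The origin of the signal shows why that fails.

First, write a reading as A ≈ b + M × q. Here b is background, M is biomass surviving the rinse, and q is the signal from dye bound per unit biomass.

Second, measure b on sterile pegs exposed to the same liquids. Subtraction leaves M × q.

Third, prepare control biofilms with everything in each reagent's buffer. This matters because an ingredient such as SDS can itself bind crystal violet.

Fourth, divide treated (t) by control (c):

R = (At − bt)/(Ac − bc) ≈ (Mt/Mc) × (qt/qc).

R gives relative biomass only if q stays constant. Severing a scaffold lowers M. Cutting surface proteins or sugars may instead open up a layer that remains on the peg, raising q. Protease and periodate can thus both give R above one, although loosening is an unproven explanation.

Fifth, test R against one in both directions. A decrease supports a role for the target in building or retaining biomass. That target may be extracellular DNA even in a lactic acid bacterium after two days, and DNase can lower staining despite salt and spent medium. An unchanged ratio says little until the reagent is shown to work in that liquid.

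Sixth, separate the two factors. Photograph pegs before elution to record coverage, and estimate Mt/Mc from cell counts on duplicate pegs. Then qt/qc ≈ R/(Mt/Mc). A value above one points to greater dye binding, whereas higher counts point to growth or better retention.

Finally, M depends on time. Stain pegs at several ages, including the moment of dosing. If the film is still accumulating, R covers development as well as removal. Establish these directions afresh for each strain and dosing schedule.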